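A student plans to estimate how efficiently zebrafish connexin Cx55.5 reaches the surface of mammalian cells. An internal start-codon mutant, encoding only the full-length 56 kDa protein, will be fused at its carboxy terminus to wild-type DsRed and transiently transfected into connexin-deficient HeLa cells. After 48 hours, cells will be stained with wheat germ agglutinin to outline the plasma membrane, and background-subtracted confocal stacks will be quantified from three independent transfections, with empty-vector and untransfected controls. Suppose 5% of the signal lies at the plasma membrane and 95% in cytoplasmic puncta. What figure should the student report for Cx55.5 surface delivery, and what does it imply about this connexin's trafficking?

Let's start with what the microscope sees: mature DsRed, wherever it ends up. That only reports on the connexin if the tag is a passive passenger.

Could the tag's bulk create or hide a nuclear pool? That matters for a small soluble fragment, but we have removed the internal start, and the full-length protein is anchored by four membrane spans. We can set that aside.

Self-association is much more serious. Wild-type DsRed is an obligate tetramer that tends to aggregate, while connexins assemble into hexamers. Joining them lets the tags cross-link connexin assemblies into clusters that are retained or sent for degradation. DsRed also takes roughly a day or more to mature, whereas connexins typically turn over in hours. Much of any surface protein would therefore be dark, while old aggregates and protease-resistant DsRed in lysosomes would glow. Both effects are large enough to dominate.

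Now imagine that native Cx55.5 has no tendency to stay inside at all. We would still expect mostly cytoplasmic puncta, and neither empty vector nor untransfected cells would reveal why.

So we should report no figure for Cx55.5 surface delivery. The 5% describes the red fluorescence of this fusion, is probably an artefactual underestimate, and does not show that the connexin traffics poorly. We should repeat with a fast-maturing monomeric tag such as mEGFP at low expression, and compare with immunostained untagged Cx55.5, looking for plaques between expressing cells and confirming delivery by surface biotinylation.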